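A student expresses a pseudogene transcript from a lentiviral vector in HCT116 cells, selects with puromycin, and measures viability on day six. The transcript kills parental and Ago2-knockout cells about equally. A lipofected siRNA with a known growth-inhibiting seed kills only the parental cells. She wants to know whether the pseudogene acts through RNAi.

**Her control was lipofected, but her transcript was expressed. Why does that matter?**

Ago2 deletion can eliminate a lipofected siRNA's seed effect while expressed shRNAs remain lethal.

**What should she add?**

She should express two seed-acting shRNAs and a scrambled hairpin with matching vector, selection and timing, confirm expression, and compare within each genotype. Laboratories disagree about this mismatch, so she must test for it herself.

**Which outcome argues against RNAi?**

The knockout must survive the shRNAs yet succumb to the pseudogene. Until then, she has shown only that Ago2 is unnecessary here.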